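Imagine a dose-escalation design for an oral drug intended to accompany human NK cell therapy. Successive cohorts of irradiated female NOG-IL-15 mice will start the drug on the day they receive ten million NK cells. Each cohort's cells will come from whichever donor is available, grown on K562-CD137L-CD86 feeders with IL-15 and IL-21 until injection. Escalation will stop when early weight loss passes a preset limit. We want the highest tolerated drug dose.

Begin with what the balance records. As a rough accounting, observed loss = radiation effect + cell effect + drug effect, plus any interactions. The stopping rule identifies a drug limit only if the other terms are small or steady across cohorts.

The cell term is neither. NK cells coming directly out of stimulation cause a reversible loss at 24–48 hours, which irradiation aggravates and which is drastic for some donors. Why donors differ remains unsettled. A change of donor could therefore halt escalation at a harmless drug dose, and subtracting irradiation-only controls would not correct it.

It follows that the cell term should be removed before injection. Wash the cells, then keep them in medium lacking all cytokines for the last 2–4 days. This prevents the loss, and the cells reach at least equal numbers in blood and spleen. Include drug-free recipients in each cohort, because protection is not assured for every donor.

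Laboratories do not all get the same result, so first wash two halves of one culture, restore cytokines to one, and compare weight and engraftment at equal viable doses against irradiation alone. Unless resting fails, escalate using cells rested for two days in every cohort.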